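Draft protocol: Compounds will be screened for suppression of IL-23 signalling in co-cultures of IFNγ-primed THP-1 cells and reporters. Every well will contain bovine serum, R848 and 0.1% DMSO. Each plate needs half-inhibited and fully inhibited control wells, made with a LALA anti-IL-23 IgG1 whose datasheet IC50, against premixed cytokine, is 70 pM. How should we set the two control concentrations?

Comments: Solvent effects, the familiar screening worry, will not skew the controls because DMSO is equal throughout.

The datasheet figure, however, describes mopping up a ready-made pool, and these controls must contain ongoing release at close quarters. Potency can drop under those conditions, probably because receptors compete for each new molecule from the moment it appears. With THP-1 cells releasing IL-23 among the reporters, 70 pM would barely inhibit, and a seemingly generous 700 pM would block only about half. Compounds scaled against that "full" control would look stronger than they are.

Expect this silenced antibody to need roughly ten times its soluble IC50. A wild-type IgG1 would stay near the soluble figure, apparently through anchoring on CD64, but LALA has no such compensation. Set the controls in the screening format itself.

1. Find the signal peak without antibody, at around 16 hours.
2. Add twelve threefold antibody dilutions, starting at 100 nM, together with the R848, and read at that peak.
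3. Fit four-parameter curves and average log IC50s across runs.
4. Use that midpoint, probably 350 to 1,400 pM, for half inhibition, and a concentration well onto the plateau for full inhibition.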